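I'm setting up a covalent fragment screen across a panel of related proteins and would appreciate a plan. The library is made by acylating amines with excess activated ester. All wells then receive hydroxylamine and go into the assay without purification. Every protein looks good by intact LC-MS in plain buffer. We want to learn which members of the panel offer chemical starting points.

Run as written, your screen could make a tractable target look hopeless, because carried-over hydroxylamine costs some proteins their MS signal. Relatives do not predict which. Give every protein a mock assay with solvent, hydroxylamine, quenched amine-free reagents and unquenched amine-free reagents, and inspect absolute intensity and adducts. Retain the quench where signal holds. Elsewhere, skip it if the unquenched reagents leave most protein unmodified, and otherwise lower the ester or purify. Measure background with reagent-only controls, reject multiple additions, and trust a hit only once the pure compound reproduces it.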